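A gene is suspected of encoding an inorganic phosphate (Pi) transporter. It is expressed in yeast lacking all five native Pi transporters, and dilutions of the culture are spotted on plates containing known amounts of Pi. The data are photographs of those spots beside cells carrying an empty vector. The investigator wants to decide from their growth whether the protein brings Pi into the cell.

Visible growth requires phosphorus to arrive above some minimum rate, T. Let the candidate supply it at rate u. With Pi alone, and negligible background uptake, a spot appears only if u > T. An inactive protein and a weak one can therefore both leave blanks.

Now add an independent supply, b, sufficient for basal growth. The control receives b and the candidate receives b + u, so even a small u may show. Glycerol-3-phosphate (G3P) provides that supply, which leads to this procedure.

1. Prepare phosphate-free yeast nitrogen base with ammonium sulfate, dropout mix, 2% glucose and 1.5% agarose at pH 5.8. Use a glucose-active promoter, and exclude galactose if the strain carries galactose-inducible PHO84.
2. Add 0, 0.1, 1 or 10 mM KH₂PO₄, balancing potassium with KCl. Pour each with and without 1 mM G3P, added filter-sterilized after cooling. This pairing matters most.
3. Pregrow cells selectively with 1 mM G3P to an OD₆₀₀ of 1. Wash, then starve them of phosphorus for four hours.
4. Adjust to an OD₆₀₀ of 0.5 and spot 5 µL of tenfold dilutions. Every plate also needs the mutant with empty vector, the mutant with a known transporter, and the wild type with empty vector.
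5. Incubate at 28°C for about three days with G3P and up to six without.
6. Since b also feeds the empty vector, compare within plates, where the controls separate best. Rescue on Pi alone is strongest and makes G3P unnecessary. An advantage only with G3P suggests weak transport if it depends on Pi.
7. Confirm in liquid with 1 mM each of G3P and Pi, using at least three biological replicates. Growth over about 28 hours and phosphorus per dry mass, in washed cells harvested at an OD₆₀₀ of 1, should both exceed the empty-vector values.

The benefit is known from few proteins, and the dose is unoptimized. Proof requires radiolabeled Pi uptake, and native function needs testing in the source organism.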